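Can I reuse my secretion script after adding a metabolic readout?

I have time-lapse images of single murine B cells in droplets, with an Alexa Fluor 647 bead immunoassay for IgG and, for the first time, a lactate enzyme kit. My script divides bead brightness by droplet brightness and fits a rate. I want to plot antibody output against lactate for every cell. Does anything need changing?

Add a whole-droplet fading check first, and run matching cells without the kit. In its presence, many B cells destroy the 647 signal, and your division can hide that.

Compute (first intensity − lowest later intensity) / first intensity for every occupied droplet. Anything beyond the kit-free median plus three standard deviations gets a missing IgG value. Show that proportion beside your plot, because the cells left will underrepresent strong lactate release. If it is large, rely on the kit-free sample for overall antibody output. Cell-free standards cannot replace this control.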